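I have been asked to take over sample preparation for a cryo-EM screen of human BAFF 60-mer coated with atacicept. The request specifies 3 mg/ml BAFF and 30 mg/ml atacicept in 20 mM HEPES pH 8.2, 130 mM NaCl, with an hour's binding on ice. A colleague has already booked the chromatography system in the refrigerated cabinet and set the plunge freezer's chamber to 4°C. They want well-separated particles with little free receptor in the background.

I need to change that booking. This complex drops almost entirely out of solution on ice, so a routine cold spin would leave me injecting little except spare atacicept. I must not mistake the solid for irreversible crosslinking, since room temperature brings it back as whole, coated particles.

First I will chill a few microliters and watch whether they clear on the bench. If they do, I will spin the iced batch briefly at 4°C and keep the pellet, holding on to the liquid until I have checked it for BAFF. The pellet goes into the same buffer at room temperature. Then I need a Superdex 200 Increase with its buffer and collector out in the room, and I will take the early peak without icing the tubes.

Before freezing anything, I want both proteins on a gel and negative-stain particles near 340 Å, against about 220 Å for BAFF alone. I will set the plunger chamber to room temperature too. I cannot assume this preparation vitrifies well, so I will screen a few grids first.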